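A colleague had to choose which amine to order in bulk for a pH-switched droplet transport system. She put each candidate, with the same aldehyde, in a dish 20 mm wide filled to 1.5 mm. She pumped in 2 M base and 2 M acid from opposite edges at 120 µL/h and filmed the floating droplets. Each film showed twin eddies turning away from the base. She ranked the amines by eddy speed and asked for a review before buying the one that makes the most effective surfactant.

This ranking could reward an amine for motion it did not cause. Concentrated acid and base can drive twin eddies with no surfactant forming, so flow away from the base does not establish Marangoni driving. The order should wait for the following work.

Begin with speed estimates, using depth h, width L, viscosity μ and feed rate Q. Pumping, Q/(hL), gives about 1 µm/s. Buoyancy, Δρgh³/(48μL), gives nearly 2 mm/s before dilution if the feeds differ by 0.05 g/mL. Because depth is cubed, small filling errors could reorder her candidates. Surface tension gives Δγh/(4μL), but a Δγ measured between separate solutions is only an upper bound. Direction cannot exclude buoyancy either, since a dish with two dense feeds need not overturn as one cell.

The most important addition is a pair of controls at the same depth and feed rate, with both feeds running. One lacks the amine and the other lacks the aldehyde. Anything surviving both does not need the product surfactant. She should also swap the inlets to see whether the pattern follows the solutions, then replace each feed with water, and finally both. Water removes chemistry and density contrast together, so it cannot separate them.

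Every run needs two scores. For circulation, she should average particle image velocimetry over about two minutes. For clustering, she should record where droplets gather, whether they travel together and where they disperse. If eddies persist in the omissions but clusters disappear, she should rank the amines on clustering, counting speed only where it reproducibly differs from the controls.

Lastly, she should match the densities of feeds and bath, or reverse the contrast, with an additive of little surface activity. Buoyant flow should weaken or reverse. Until then buoyancy is only plausible, because the omissions retain neutralisation heat, salt gradients and any emulsifier.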